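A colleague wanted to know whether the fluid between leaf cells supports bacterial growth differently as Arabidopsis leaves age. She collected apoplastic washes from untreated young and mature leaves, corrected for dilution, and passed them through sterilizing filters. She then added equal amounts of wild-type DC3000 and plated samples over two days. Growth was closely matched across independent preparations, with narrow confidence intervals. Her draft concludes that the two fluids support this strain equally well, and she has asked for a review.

Comparing wild-type DC3000 counts is the standard approach, and its weakness in living leaves is that equal counts can conceal unequal resistance. The likely reason is that bacterial coronatine activates host jasmonate signaling and weakens salicylic acid defenses. An infiltration experiment therefore needs a coronatine-deficient strain alongside the wild type before resistance is declared equal.

Here, however, the bacteria grew in filtered fluid collected before any infection. The tubes contain no plant cells, so there is no host signaling for coronatine to alter. The ordinary comparison answers her question, and no mutant is needed.

She should proceed by calculating the increase in log₁₀ CFU/mL from the starting count in each tube. She can then report the difference between ages with its confidence interval, treating independent fluid preparations as the replicates. Her conclusion stands as worded.

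If she later asks about resistance in intact leaves, she should infiltrate both strains and check for masking herself, since the evidence differs among laboratories. For the present draft, I recommend no further experiments.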